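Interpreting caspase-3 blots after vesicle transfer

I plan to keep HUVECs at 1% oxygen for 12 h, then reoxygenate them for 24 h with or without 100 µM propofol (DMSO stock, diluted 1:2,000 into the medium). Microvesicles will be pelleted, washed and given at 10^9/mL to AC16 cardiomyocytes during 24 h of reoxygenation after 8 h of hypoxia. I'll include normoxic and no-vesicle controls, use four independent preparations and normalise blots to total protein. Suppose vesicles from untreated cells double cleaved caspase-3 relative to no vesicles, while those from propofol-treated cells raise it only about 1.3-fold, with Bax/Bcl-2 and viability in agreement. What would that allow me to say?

Cleaved caspase-3 reports apoptotic signalling in whatever ends up in your lysate, so the first question is whether something besides altered vesicles could give this pattern. Endothelial vesicles can carry caspase-3 themselves, but their protein should be a small fraction of the washed monolayer's, and passive cargo would not explain the matching viability change.

DMSO could alter vesicle release, but you have only 0.05%, which HUVECs generally tolerate well, and dosing equal particle numbers removes any simple effect on yield. It is unlikely to erase 70% of the excess signal, though matching it in the untreated donor cultures is easy.

Propofol is lipophilic and could survive washing in vesicle membranes. However, 10^9 vesicles/mL supply very roughly 1 µM lipid. Even at one drug molecule per ten lipids, you would transfer about 0.1 µM, well below the micromolar to tens of micromolar concentrations usually needed for direct protection. If the vesicles were unchanged, both preparations should therefore give about twofold.

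You could say that vesicles from hypoxic, reoxygenated HUVECs aggravate apoptosis in reoxygenated AC16 cells, and that treating the donors with 100 µM propofol makes them less harmful, particle for particle. At 1.3-fold they are not protective relative to no vesicles, and the responsible cargo remains unidentified.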